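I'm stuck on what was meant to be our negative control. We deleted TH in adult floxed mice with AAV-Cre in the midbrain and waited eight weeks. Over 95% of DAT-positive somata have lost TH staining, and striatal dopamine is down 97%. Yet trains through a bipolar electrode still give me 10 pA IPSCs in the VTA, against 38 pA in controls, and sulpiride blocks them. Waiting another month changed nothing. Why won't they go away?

You're most likely stimulating noradrenergic axons. Their cell bodies lie in the locus coeruleus and medulla, outside your injection, so they still have TH. They innervate the VTA, where noradrenaline and any co-released dopamine can activate D2 receptors. That would explain both the sulpiride block and why waiting didn't help.

The quickest test is 1 µM UK14,304, which suppresses their release through alpha-2 autoreceptors, followed by 1 µM idazoxan. Allow about eight minutes for each to act. The residual should shrink and recover. Average about ten sweeps per condition and watch holding current, since dopamine neurons can respond directly. For confirmation, give DSP-4 at 50 mg/kg intraperitoneally a week before recording, dissolving it immediately before use. It largely spares medullary fibers, so the loss may be partial.

If some current survives, suppression may be incomplete, but also suspect spared dopamine neurons. Striatal content mostly reflects the nigra, and a DAT-based count can miss medial VTA cells with little DAT. Stain your recorded slices for TH and DBH to separate the two sources, and adjust the injection if TH-positive, DBH-negative processes remain nearby. Less likely, the deleted neurons are recycling borrowed catecholamine, since they retain DAT and VMAT2.

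For a cleaner negative control, express an opsin selectively in the targeted midbrain neurons and stimulate with light, which should give essentially nothing after deletion. If you stay with electrical stimulation, apply UK14,304 in both groups and compare the drug-resistant amplitudes, reporting the raw values alongside. A spared input should account for a similar number of picoamps in each, but a much larger fraction after deletion.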